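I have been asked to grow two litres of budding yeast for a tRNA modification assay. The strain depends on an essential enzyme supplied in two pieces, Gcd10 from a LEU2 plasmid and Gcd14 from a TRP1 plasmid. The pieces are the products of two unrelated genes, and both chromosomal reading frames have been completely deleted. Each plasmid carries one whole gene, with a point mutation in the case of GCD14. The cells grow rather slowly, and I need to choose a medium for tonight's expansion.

Most people would take a selective starter and expand it overnight in YPD, since the cells need both plasmids to live. Is there any reason for me not to?

I would refuse if these were overlapping fragments of one gene. Recombination through the shared coding segment could then rebuild the intact gene, free the cells from one plasmid and let faster growers spread overnight. That kind of strain needs selection for both markers at every stage, followed by a blot for full-length protein.

My plasmids, however, carry two unrelated, complete genes. There is no intact parent gene to rebuild, and neither chromosomal copy remains to repair the mutation. An exchange between vector backbones would still leave the cells making the same two subunits. Viability therefore maintains what I need.

I will use YPD at 30°C and grow the wild-type control the same way. I will allow the doubling time multiplied by log2(target OD/starting OD), harvest in logarithmic phase and go straight on to the tRNA extraction.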